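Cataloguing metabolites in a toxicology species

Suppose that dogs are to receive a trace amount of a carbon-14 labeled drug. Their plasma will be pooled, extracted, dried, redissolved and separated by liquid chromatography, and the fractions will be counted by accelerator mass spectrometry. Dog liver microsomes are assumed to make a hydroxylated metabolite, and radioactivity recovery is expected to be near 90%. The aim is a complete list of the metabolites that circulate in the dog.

A list copied straight from the peaks could be one metabolite short. An unstable hydroxylated metabolite can be missing from such a profile yet detectable in fresh plasma. Recovery follows only the label, and the unrecovered tenth could hold an entire metabolite.

Freeze untouched aliquots before pooling. If the expected peak is absent, try LC-MS on freshly thawed aliquots first. Also split microsomal incubate-spiked plasma between cold precipitation without drying and the full procedure, comparing replicate metabolite-to-parent ratios on one instrument. List anything found only in fresh plasma as circulating but unquantified.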